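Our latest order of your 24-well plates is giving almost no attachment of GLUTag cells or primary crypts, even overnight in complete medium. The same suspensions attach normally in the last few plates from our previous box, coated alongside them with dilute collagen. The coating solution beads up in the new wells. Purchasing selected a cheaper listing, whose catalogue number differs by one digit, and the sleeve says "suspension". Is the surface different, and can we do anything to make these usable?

Yes, "suspension" normally means untreated, hydrophobic polystyrene, which explains both the beading and the poor attachment. Reorder the previous catalogue number, or another plate marked tissue-culture treated, and ask about exchanging unopened sleeves.

To rescue some meanwhile, use enough coating to cover the whole floor, about 0.5 ml per well. Try collagen I at 50 to 100 µg/ml overnight at 4°C, or 2% Matrigel for an hour at 37°C, and don't let the Matrigel dry. Test a few wells overnight with GLUTag cells, including your usual washes, before risking crypts. A plasma cleaner, if available, also makes the surface wettable.

Save the old plates for primary cultures, and avoid mixing plate types within an experiment. The new ones are still useful for suspension cultures or dilutions.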